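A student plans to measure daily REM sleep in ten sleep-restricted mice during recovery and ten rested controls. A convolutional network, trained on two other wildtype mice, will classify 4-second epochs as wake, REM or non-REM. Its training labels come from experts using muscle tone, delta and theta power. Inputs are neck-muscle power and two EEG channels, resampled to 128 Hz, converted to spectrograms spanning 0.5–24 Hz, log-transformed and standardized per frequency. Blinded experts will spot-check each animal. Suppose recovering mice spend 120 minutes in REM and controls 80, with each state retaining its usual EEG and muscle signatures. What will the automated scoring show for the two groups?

The REM signal begins as theta-rich EEG accompanied by neck-muscle atonia. Resampling to 128 Hz preserves delta and theta, and cropping to 0.5–24 Hz then leaves behind slow drift and faster activity, including gamma. That loss would matter if the states were separable mainly by those frequencies. However, the expert labels rest on delta, theta and muscle tone, all of which reach the network, so little accuracy should be lost.

The log transform preserves the ordering of power values. Standardization removes absolute scale and, if performed per recording, could shift the baseline when state proportions change. Yet 40 extra minutes is under 3% of a day, which would move features by roughly a twentieth of a standard deviation. Extra non-REM sleep could add somewhat more, but still little beside the separation between states.

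At classification, some REM will be assigned to wake or non-REM and vice versa, mostly at transitions. With unchanged signatures, error rates should be similar between groups. For illustration, detecting 90% of REM while miscalling 0.5% of other epochs would give about 115 and 79 minutes.

The automated scoring should therefore show close to 120 minutes in recovering mice and 80 in controls, preserving the roughly 50% rebound.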